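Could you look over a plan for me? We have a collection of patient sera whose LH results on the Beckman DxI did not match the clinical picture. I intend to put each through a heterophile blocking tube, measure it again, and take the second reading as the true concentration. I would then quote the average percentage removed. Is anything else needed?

That shortcut would label some badly inflated readings as true LH. With Beckman's assay, blocking tubes leave most sera near baseline but push an unpredictable minority up between twofold and fortyfold. An average would blur those two behaviors together.

Split each serum into treated and untreated portions, and run both on Beckman and Roche. Divide treated by untreated, inspect the ratios on a log scale, and count those reaching two. Expect Roche ratios close to one. Wherever only Beckman climbs, reject the treated value as a probable artifact.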